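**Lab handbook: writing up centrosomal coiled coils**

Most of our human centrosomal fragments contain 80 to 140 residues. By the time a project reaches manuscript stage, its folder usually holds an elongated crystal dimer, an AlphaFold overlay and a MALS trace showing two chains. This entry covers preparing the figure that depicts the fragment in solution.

1. Obtain wild-type size-exclusion-coupled X-ray scattering data, because crystals and predictions can share a misleading packing, and mass cannot reveal folding back.
2. Compare the distance distribution's maximum dimension with 1.5 Å per residue, because hairpins roughly halve the expected length.
3. Fit ln[qI(q)] versus q² where qRc < 1.3. The slope, −Rc²/2, gives the cross-sectional radius, which separates two helices (about 8–9 Å) from four (10–14 Å).
4. Draw the elongated dimer only if both dimensions agree, since a short, thick particle calls for a paired-hairpin model.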